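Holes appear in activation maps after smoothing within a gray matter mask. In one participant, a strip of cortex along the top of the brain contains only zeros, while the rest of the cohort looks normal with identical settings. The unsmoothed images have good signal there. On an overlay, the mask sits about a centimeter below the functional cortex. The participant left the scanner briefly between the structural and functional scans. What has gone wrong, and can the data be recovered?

The participant almost certainly returned to the scanner in a different position, so the mask, made from the structural scan, is misregistered with the functional images. Masked smoothing sets everything outside the mask to zero, hence the missing strip. The data are recoverable because the unsmoothed images are intact.

1. Overlay the structural on the mean functional. If it is also displaced, coregistration failed or was skipped. If it fits, the mask probably missed the transform, so apply that and go to step 3.
2. Align the images roughly by hand, then run rigid coregistration with mutual information, followed by boundary-based refinement if available. Boundary-based registration alone can fail from a centimeter away.
3. Apply the transform to the original gray matter segmentation and resample it onto the functional grid, using nearest neighbor interpolation for a binary mask.
4. Check the fit in all three planes and for every run, since returning participants usually rotate too.
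5. Repeat smoothing and model fitting from the unsmoothed data, along with any normalization or tissue regressors that used the old alignment.

If the fit remains poor, apply distortion correction, or fall back on ordinary Gaussian smoothing for the whole cohort. Don't just dilate the mask, as it would still select the wrong tissue. Rerun any group analysis too, because one participant's hole can remove that strip from the group mask.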